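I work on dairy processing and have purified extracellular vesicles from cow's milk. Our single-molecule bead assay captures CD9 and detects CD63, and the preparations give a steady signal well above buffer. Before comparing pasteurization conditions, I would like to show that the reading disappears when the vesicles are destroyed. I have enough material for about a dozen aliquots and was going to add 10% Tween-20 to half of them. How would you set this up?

Build the control around extended sonication without added detergent. Your assay registers any scrap of membrane holding both CD9 and CD63. Concentrated Tween-20 can double or even triple this kind of signal, probably by turning each vesicle into several countable pieces. A short sonication is also unreliable, because pieces must become so small that they rarely hold both proteins.

1. Divide one preparation into matched aliquots.
2. Sonicate them for 0, 5, 10, 20 or 30 minutes, with cooling to protect the proteins. About 20 minutes is a reasonable expectation, but instruments vary.
3. Assay equal inputs with a blank, recording average enzymes per bead.
4. Work out the fraction left as (sonicated − blank)/(untreated − blank).
5. Adopt the earliest time at which the reading plateaus near the blank.
6. If you can, measure CD9 and CD63 individually to rule out epitope damage.

The evidence is narrow, resting on plasma vesicles and a CD81/CD63 pair, and the fragments are inferred. Let your time course decide for milk, and use a spare aliquot to see what Tween-20 does.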